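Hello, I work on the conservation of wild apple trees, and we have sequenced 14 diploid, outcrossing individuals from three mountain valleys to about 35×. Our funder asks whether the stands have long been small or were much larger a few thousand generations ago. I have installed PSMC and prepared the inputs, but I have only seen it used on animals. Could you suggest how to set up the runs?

Plan on three fits per tree, differing only in `-p`: the unsplit `"4+25*2+4+6"`, then `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Plot them together and retain, tree by tree, the fit in which isolated recent intervals stick out least. Neighboring trees may need different patterns.

A single inflated interval would look just like the vanished large stand your funder asks about. Splitting everywhere is no safeguard, because it can introduce such peaks as well as eliminate them. The evidence for that comes from one mammal species, so let your overlays show how apples behave.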